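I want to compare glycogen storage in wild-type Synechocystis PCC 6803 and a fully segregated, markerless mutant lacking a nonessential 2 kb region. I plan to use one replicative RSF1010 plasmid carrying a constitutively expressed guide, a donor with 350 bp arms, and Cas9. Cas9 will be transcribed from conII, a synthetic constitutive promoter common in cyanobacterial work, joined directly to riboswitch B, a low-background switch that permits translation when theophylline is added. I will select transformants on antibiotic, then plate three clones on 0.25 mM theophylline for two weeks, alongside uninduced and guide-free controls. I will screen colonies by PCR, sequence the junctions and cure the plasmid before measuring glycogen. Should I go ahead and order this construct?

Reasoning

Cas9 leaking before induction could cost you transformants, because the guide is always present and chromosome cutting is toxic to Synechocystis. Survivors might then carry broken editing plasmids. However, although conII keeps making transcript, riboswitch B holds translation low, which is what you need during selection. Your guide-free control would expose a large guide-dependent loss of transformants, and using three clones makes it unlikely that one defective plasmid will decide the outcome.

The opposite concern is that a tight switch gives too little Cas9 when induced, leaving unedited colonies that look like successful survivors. How much would be enough? You need every chromosome copy changed, perhaps twenty per cell, and each intact copy offers a template for repairing a break back to wild type. Cutting has to outpace that repair and replication. Your uninduced plates could expose a shortfall, but only after you had built the plasmid.

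I cannot calculate whether conII clears that threshold. What has been found experimentally is that it generally falls short with riboswitch B, leaving induced editing inefficient. Keeping the switch and driving it from the stronger Ptrc promoter and its leader usually supplies enough enzyme while still allowing transformants to grow. That knowledge covers only a few loci.

Change the design before ordering, so that Ptrc, its 5′ untranslated region and the constant region lead into riboswitch B and untagged Cas9. Check that 0.25 mM theophylline kills most cells relative to your controls, and restreak any mixed survivors on inducer. I am reasonably confident in this version, though expect only some survivors to carry a 2 kb deletion.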